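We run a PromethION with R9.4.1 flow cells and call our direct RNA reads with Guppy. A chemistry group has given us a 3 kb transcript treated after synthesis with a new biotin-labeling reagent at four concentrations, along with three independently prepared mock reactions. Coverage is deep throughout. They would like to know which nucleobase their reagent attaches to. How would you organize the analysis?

Compare each position with the same position in the mock reactions, and identify the base from the sites that worsen most. Summing by reference base is unsafe because biotin on cytidine can drive mismatches up mainly at uridine, the shakiest call on these pores. Neither greater depth nor subtracting summed mock rates removes that bias.

Define error as mismatches / (matches + mismatches), and give each site a score equal to treated error minus mean mock error. Derive a coverage floor and noise limit from how much the mocks differ. Then rank the sites and examine both 5% extremes, about 150 sites apiece. You want a reference base concentrated among the high scorers relative to the low scorers and to the transcript's composition. It should persist at 2% and 10% and vanish in mock-versus-mock rankings.

Seek corroboration from indels and five-base dwell times, and use summed errors to display the concentration response. Support for this approach is narrow and concerns incorporated analogs, so include RNA labeled at a known base before advising the chemists.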